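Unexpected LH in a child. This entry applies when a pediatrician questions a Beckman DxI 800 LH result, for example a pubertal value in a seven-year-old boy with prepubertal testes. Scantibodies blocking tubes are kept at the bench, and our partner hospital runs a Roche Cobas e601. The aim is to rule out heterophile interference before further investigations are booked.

Use both analyzers before accepting any blocked result.

1. Prepare untreated and blocked aliquots, because blocking itself falsely raises DxI LH in roughly a quarter of such sera, occasionally tenfold to fortyfold. The blocker might react with the particles' anti-mouse complexes.
2. Measure both aliquots on each instrument, since the Cobas barely responds to treatment.
3. Allow for the routine method offset, which does not indicate interference.
4. If blocked DxI LH rises well above the Cobas values, withhold it as false and send the pediatrician the untreated Cobas result.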